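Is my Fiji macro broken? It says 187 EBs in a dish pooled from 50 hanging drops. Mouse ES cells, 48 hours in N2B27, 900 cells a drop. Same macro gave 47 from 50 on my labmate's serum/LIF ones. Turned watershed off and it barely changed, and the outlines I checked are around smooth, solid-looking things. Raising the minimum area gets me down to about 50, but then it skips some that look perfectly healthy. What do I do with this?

Your macro is probably right. Mouse ES cells usually form one EB per drop in serum/LIF but often several of unequal size in N2B27, and three or four per drop fits your clean outlines and the watershed result. Put the minimum area back, since raising it discards real EBs.

To confirm, inspect ten drops on the next lid before pooling. If each holds just one, they're breaking during collection, so use wide-bore tips.

For one EB each, seed 900 cells in 40 µl per well in ultra-low attachment U-bottom plates and spin at 200 g for 3 minutes. If you need drops, try 20 µl with about 0.25% methylcellulose, and recheck the number per drop.

Report this batch's full count and size distribution, and don't treat it as size-matched to your labmate's, because yours averaged at most about 240 starting cells each.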